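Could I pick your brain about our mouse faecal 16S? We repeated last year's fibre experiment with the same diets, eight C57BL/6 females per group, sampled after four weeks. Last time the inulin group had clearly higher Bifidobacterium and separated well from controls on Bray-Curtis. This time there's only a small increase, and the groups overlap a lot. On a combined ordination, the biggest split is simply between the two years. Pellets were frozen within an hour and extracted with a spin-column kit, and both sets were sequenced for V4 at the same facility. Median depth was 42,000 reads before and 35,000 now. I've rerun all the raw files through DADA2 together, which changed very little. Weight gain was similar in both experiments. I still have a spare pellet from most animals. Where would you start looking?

I'd start with the mice's starting microbiota. Inulin can only enrich the bifidobacteria already present, and these vary between shipments, even from one supplier. Compare the two control groups for Bifidobacterium abundance and sequence variants, and check supplier, barrier room and caging. Plot by cage too, since eight mice in two cages are closer to two replicates than eight.

Extraction is the next suspect. Bifidobacterium is hard to lyse, so a changed kit or weaker bead beating could both blunt the increase and separate the years. Ask the facility whether primers or PCR conditions changed as well. Third, check the diet lots, as inulin chain length can differ under the same label. Your depth is ample, and DADA2 can't remove laboratory batch effects.

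The spare pellets should separate these. Extract both years together in random order, using 0.1 mm beads, a blank and a whole-cell mock, and sequence on one run. Try half pellets so you keep a reserve. If the years converge, the problem was technical. If the difference persists, it's probably biological, and Bifidobacterium qPCR will give you absolute amounts.

A split between years is common in itself, so estimate the diet effect within each year and test the interaction, allowing for cage. Next time, mix bedding beforehand, collect baseline pellets and use more cages with fewer mice in each.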